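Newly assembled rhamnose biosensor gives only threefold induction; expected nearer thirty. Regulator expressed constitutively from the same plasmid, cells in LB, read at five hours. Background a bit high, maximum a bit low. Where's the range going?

My best bet is that background is compressing the ratio, with incomplete induction costing you the rest. In order of likelihood:

- LB and cells both fluoresce, especially in the GFP channel. Wash into PBS and subtract the fluorescence per OD of an empty vector strain before calculating induction.
- Induction may be weak or fading. The rhaBAD promoter needs cAMP-CRP, and many strains consume rhamnose. Try M9 with 0.4% glycerol and 0.2% casamino acids, without glucose, or a host that cannot catabolize rhamnose, such as BW25113.
- Transcription from the regulator cassette may be reading into the reporter. Add a strong terminator between them or point them away from each other.
- The regulator level may be wrong. Check that it is RhaS, which activates rhaBAD directly, then try a weaker and a stronger RBS. If its promoter is a short one such as J23100, the assembly scar just upstream can change its strength, because RNA polymerase contacts that DNA too. Reuse the junction from a working construct if you have one.

To separate these in one run, grow the sensor and empty vector in both media. Induce at OD600 0.2 to 0.3 with 0, 0.01, 0.1, 1 and 10 mM L-rhamnose, then read at three, five and eight hours and overnight, checking that the detector isn't saturated.

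If uninduced cells match the empty vector, the background is autofluorescence, whereas a clear excess means real leak. A maximum that improves with dose, time or M9 points to induction conditions. If the range stays narrow, sequence the whole plasmid, then move to a lower copy backbone.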